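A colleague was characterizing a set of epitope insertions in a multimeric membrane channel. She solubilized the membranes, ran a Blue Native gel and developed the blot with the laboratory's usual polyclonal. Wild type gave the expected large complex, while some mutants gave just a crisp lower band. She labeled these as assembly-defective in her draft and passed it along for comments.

Most people would first run a denaturing blot and accept the label if protein levels matched. That checks expression, but says nothing about whether the serum recognizes an assembled mutant. Nor does the crisp lower band, since epitopes exposed there may be buried in the complex.

After confirming membrane delivery and solubility, she should run the same extract twice and probe for the protein and the tag separately. Each antibody needs its own native titration and several exposures. Suitable controls are untagged wild type, a null and a working variant tagged elsewhere. She also needs independent evidence of function, such as single-channel recordings with cellular complementation, because the tag antibody may fail as well.

A specific full-size band on either blot demonstrates some assembly. Preserved activity without one leaves the matter unresolved. Only smaller forms on both, with correspondingly altered function, would support an assembly or stability defect. How often such blots mislead is unknown, so each mutant needs checking. Meanwhile, her draft should read "complex not detected."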